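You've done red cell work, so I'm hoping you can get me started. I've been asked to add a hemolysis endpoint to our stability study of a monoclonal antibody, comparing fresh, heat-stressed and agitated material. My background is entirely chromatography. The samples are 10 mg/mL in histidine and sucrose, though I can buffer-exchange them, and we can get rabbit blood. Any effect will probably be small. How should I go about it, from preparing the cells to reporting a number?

I'd incubate washed rabbit cells with the antibody and measure released hemoglobin against bovine serum albumin (BSA) in matched formulation buffer. Avoid buffer exchange, which can remove or alter the aggregates you want to test. Instead, dilute into PBS for final concentrations of 0.25, 0.5 and 1 mg/mL, topping up with formulation buffer so every well contains 10% of it. If you need higher doses, dialyze all samples into PBS, recheck aggregation and use the dialysate for the blank and BSA controls.

Use anticoagulated blood, ideally under three days old, kept cold but never frozen. Spin at 800 g for five minutes, remove the plasma and white layer, and wash in PBS three or four times until the supernatant is colorless. Gently resuspend 0.4 mL of packed cells to 10 mL for a 4% suspension.

Mix 100 µL of cells with 100 µL of sample at twice its final concentration in a V-bottom plate, in quadruplicate. Include formulation blanks (stressed ones too), 0.1% Triton X-100 for total lysis, and antibody without cells, since aggregates scatter light. Match BSA to each dose by mass and, separately, by molarity. Washed cells can lyse in protein-free buffer and protein can protect them, so subtracting buffer alone could hide a small effect. Fill the outer wells with PBS, seal and incubate at 37 °C for three hours. Spin again, transfer 100 µL to a flat-bottom plate without touching the pellet, and read at 540 nm, subtracting 700 nm for turbidity. For faint signals, 415 nm is roughly nine times more sensitive, though the Triton wells will need diluting.

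Percent hemolysis is 100 times (sample minus BSA) divided by (Triton minus BSA), after correcting for dilution and any antibody background. Report the mean and standard deviation from three independent bleeds, comparing stressed with fresh material within each, and list the formulation blanks separately. Include freshly thawed reference antibody at every stability time point, because blood varies.

Do a practice plate first, aiming for background lysis below about 2%. If the two BSA series agree, keep just one. Add lysate standards from 0.5% to 10% to establish your quantitation limit, just as in chromatography. Intact antibodies rarely lyse washed cells, so a result below that limit is entirely plausible. Confirm any small excess over BSA with a dose response and a second inert protein, since the antibody may simply protect less well.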